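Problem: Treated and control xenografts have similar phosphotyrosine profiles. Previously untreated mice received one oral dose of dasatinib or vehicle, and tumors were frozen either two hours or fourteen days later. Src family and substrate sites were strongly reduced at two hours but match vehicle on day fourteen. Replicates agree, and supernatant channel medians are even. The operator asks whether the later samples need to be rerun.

No rerun is needed. Suppression lasting one to three weeks is a possibility after weeks of repeated dasatinib, when plasma clearance can be a poor guide to the tumor's state. These mice received one dose, so there was no chronic exposure, and brief inhibition followed by recovery is the expected result. The early samples show that both the drug and the assay worked. Calculate log2(treated intensity / mean vehicle intensity) at each time as usual, and report inhibition at two hours with no detectable effect remaining on day fourteen.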